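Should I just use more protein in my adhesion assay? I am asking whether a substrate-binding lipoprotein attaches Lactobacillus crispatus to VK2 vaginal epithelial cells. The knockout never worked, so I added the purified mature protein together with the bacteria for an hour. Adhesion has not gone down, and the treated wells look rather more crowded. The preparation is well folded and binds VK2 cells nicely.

A higher dose could make this worse. Your protein may be coating the lactobacilli and bridging them to VK2 cells, which can easily outweigh competition. Look for its binding to intact bacteria by flow cytometry. If it binds, remove the N-terminal region and keep the substrate-binding domain. Verify that this piece still binds VK2 cells while its bacterial signal matches antibody alone. Then run both forms and an irrelevant protein at 0.1–10 µg/ml. Reduced adhesion with the piece and increased adhesion with the original support bridging and an attachment role. Crowded wells alone cannot establish that role.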